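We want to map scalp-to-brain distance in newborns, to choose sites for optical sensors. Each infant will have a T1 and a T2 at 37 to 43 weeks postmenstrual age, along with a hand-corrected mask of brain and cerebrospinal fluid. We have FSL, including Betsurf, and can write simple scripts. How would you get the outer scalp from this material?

Segmenting the immature brain is what usually worries people, but your hand-corrected masks cover that.

The less obvious decision comes from having two views of the same boundary and software that accepts both. Pooling feels safe, yet a measurement that barely distinguishes a boundary can shift an answer that a better measurement had right. For newborn skin, T2 offers the poorer contrast, and it probably steers the fit away from the T1 edge. Wherever the surface sinks inward, the brain will seem too shallow, and wherever it bulges, too deep. Either could put your sensors in the wrong place.

Use T1 alone for this step. Betsurf's mean scalp error can almost double when T2 is added, and its 95th-percentile error can grow about two and a half times. Even without T2 it can make large local mistakes, which simple thresholding tends to reduce at little cost in average accuracy.

First exclude scans whose scalp is cropped or distorted by motion or swelling. Choose the T1 threshold that maximises w0 × w1 × (m0 − m1)², where w is the fraction of voxels and m the mean intensity on each side. Fill the mask in all three planes and take a boundary one voxel thick. Since performance may vary between scanners, trace about a dozen infants across your ages, and confirm that thresholding has smaller tail errors than T1-only Betsurf before mapping distances.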